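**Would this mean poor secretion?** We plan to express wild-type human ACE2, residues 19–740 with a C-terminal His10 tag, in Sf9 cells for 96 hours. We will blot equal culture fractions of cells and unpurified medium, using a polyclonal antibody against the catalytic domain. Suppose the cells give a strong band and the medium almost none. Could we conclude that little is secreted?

**Best answer:** Yes. Your enzyme does spend days attached to something it could digest, and such waits tend to deplete a molecule's original form. Full-length ACE2 ectodomain, a carboxypeptidase, probably trims off its own His tag in culture, so it binds nickel poorly despite normal secretion. Hence the use of the pocket-blocking T371W mutant when people want purified protein without activity.

But trimming can only mislead a measurement that relies on the tail. Your antibody recognises the catalytic domain, and you load the medium directly, so tagged and untagged molecules both count. Run the blot as planned with wild type, and read that pattern as poor secretion.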